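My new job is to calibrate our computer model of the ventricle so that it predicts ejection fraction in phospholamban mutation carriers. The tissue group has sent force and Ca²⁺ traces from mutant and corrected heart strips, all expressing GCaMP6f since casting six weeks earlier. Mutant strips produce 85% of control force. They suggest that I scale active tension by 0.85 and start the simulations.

Paired traces like these come from strips that mature with a Ca²⁺ buffer inside them. The sensor can strengthen mutants and slightly weaken controls, so 0.85 may describe partly treated disease. I will request untransduced, empty-vector and sensor strips of both genotypes across batches, and scale tension by the untransduced mutant-to-control force ratio, R. If R(sensor) / R(empty vector) is convincingly above one, the sensor masks weakness, and the transients are suspect too. Evidence from one patient background cannot supply a correction factor, so my predictions stay provisional until then.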